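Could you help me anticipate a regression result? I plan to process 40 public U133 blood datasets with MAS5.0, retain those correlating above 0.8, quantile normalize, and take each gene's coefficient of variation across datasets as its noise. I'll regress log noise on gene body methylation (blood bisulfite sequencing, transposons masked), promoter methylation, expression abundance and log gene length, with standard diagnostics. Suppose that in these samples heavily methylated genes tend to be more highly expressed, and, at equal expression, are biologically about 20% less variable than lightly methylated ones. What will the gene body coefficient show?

Let's start with what goes on the left of the equation. Each gene's measured variance is roughly its biological variance plus whatever the handling adds, so we need to ask whether any step adds variance in a way that tracks methylation.

Hybridization and scanning contribute background, and MAS5.0's mismatch subtraction makes dim probe sets especially noisy. Quantile normalization aligns the distributions without removing that scatter. Since lightly methylated genes tend to be dimmer, they will look noisier for purely technical reasons. However, we have abundance in the model, so we are comparing genes of similar brightness. Only curvature that the abundance term misses could leak into the methylation coefficient. Residual plots should expose that, and a spline in log abundance would absorb it. Any remainder would probably exaggerate the real effect slightly.

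Next we can look upstream. Collection tubes and processing delays alter some stress transcripts, globin RNA reduces sensitivity in whole blood, and oligo-dT labeling makes the signal depend on RNA integrity. These all differ between laboratories, but to cancel our effect they would have to add substantially more variance to heavily methylated genes of the same abundance and length. We have no good reason to expect that, so they should mostly dilute the contrast.

We can size the dilution. A 20% reduction is ln(0.8), or about -0.22. If, as a rough illustration, technical variance equals the biological variance of the lightly methylated genes, the observed ratio becomes the square root of 1.64/2, about 0.91, or -0.10 in natural logs.

So we should expect a negative gene body coefficient, very likely clearly different from zero across thousands of genes. Multiplied by the methylation difference between heavy and light genes, it should give roughly -0.1 to -0.2, reflecting the real biological reduction, somewhat weakened by measurement error.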